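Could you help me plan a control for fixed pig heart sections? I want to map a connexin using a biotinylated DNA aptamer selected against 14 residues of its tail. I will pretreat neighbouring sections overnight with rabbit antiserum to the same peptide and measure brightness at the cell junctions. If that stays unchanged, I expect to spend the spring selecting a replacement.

Before replacing anything, find out whether your aptamer binds peptide already held by those antibodies. Both can fit on a similarly short PTEN peptide, so unchanged brightness alone would not convict your probe.

Prepare immune and pre-immune protein A beads, each with and without peptide. Wash, apply aptamer, wash, and measure eluted copies by real-time PCR. A rise only with immune antibody plus peptide shows an available site.

Then compete the staining with recombinant connexin and blot an aptamer pull-down. Knockout heart, if obtainable, tests specificity better. Hold on to this aptamer meanwhile.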